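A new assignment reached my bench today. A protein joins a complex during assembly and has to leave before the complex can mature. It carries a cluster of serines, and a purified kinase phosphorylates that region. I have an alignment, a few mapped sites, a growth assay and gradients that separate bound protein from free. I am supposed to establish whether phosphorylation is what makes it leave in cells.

What I need is a protein that still binds properly but cannot receive the release signal. Turning the whole cluster into alanines only guarantees the loss of those phosphorylation sites. If the serines also support binding, that protein may do its job and drop off unaided. It could look entirely normal while a subset mutant jams the pathway. I therefore have to build the subsets now, without waiting for a defect in the complete replacement.

1. I will pick the likeliest targets from conservation, mapped sites and kinase preference, and change them to alanine together. With casein kinase 1, I would favour serines at three-residue intervals.
2. I will add overlapping pairs from this core, the core extended by one serine, and a mutant of only the other serines to probe their role in binding. Without a clear core, I will use both halves and an overlapping middle block.
3. I will make the complete replacement and a glutamate version of the core in the same batch.
4. I will compare growth and gradients with wild type and, if it lives, the deletion.
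5. I will choose my lead by strength of retention. A real block should also stall maturation and may harm wild-type cells on overexpression. Matching glutamates should ease this, although a failed mimic settles little.
6. I will give partial and complete mutants to the purified kinase. Less phosphorylation with better growth in the complete mutant would suggest bypass, which I can check by salt extraction or by following release after kinase depletion.
7. If effects are faint, I will combine the subsets with a mild allele of a neighbouring subunit that helps evict the protein.

The precedent is a single protein, whose weaker binding was never measured directly. Masking is less plausible far from a binding surface, and redundant sites may all need removing, so the complete mutant keeps its place.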